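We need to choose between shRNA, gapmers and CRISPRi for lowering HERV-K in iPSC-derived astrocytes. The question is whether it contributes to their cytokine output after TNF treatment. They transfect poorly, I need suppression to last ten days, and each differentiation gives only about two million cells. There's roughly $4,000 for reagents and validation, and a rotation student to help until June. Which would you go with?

I'd go with lentiviral shRNA. It gets around poor transfection, lasts well beyond ten days, and is something a rotation student can realistically finish on your budget.

Clone three or four hairpins against conserved regions of the HERV-K (HML-2) transcripts your astrocytes express, plus a non-targeting control, into a vector with GFP. Screen them in an easy HERV-K-expressing line such as NCCIT or Tera-1, and take the best two forward. Titrate virus on a few astrocyte wells, starting at an MOI of about 1 to 5, and use the lowest dose that gives roughly 80% positive cells so you can skip selection. Go easy on polybrene, which can stress them.

Transduce after differentiation and wait five to seven days before adding TNF, typically 10 ng/mL for 24 hours. Untransduced, non-targeting and two hairpins, with and without TNF in triplicate, comes to 24 wells. At 40,000 cells per well in 48-well plates, that uses about half a differentiation. Take supernatant and RNA from the same wells, and repeat over three differentiations. I'd allow roughly $1,200 for vectors and virus, $800 for qPCR and $1,400 for two or three ELISAs, leaving $600 spare.

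Confirm knockdown at the endpoint in TNF-treated cells, since TNF may raise HERV-K expression. Use DNase and no-RT controls, because the many genomic copies can mask a good knockdown. Check IFIT1 too, as virus or hairpins can trigger innate signalling, and trust a cytokine change only if both hairpins produce it.

On the same cDNA, measure about five other ERV families your astrocytes express, including distant ones with no match to the hairpins. Lowering one family may lower others, possibly through interferon or NF-κB feedback that both hairpins would trigger. This may not happen in astrocytes, but if others fall, you can't credit the cytokine change to HERV-K alone.

Gapmers are my fallback, and the better choice if the RNA is mainly nuclear or lentivirus activates your cells. Astrocytes often take them up unaided at 1 to 5 micromolar, though you'd need to screen several and probably redose. CRISPRi makes sense if you already have a working dCas9-KRAB line, but targeting LTR5Hs also silences enhancers for host genes, which complicates a cytokine result.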